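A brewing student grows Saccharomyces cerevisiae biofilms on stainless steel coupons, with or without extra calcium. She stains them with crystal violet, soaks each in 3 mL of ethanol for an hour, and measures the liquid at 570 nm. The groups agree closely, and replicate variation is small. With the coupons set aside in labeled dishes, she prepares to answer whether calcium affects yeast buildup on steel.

**Does the agreement establish that both groups bound equal amounts of stain?**

No. If calcium alters the film so that it grips dye more tightly, a more heavily stained coupon can yield the same ethanol reading. Replicates would all share that error.

**What should she do before concluding anything?**

She should immerse each original coupon, including controls and those that look bare, in 3 mL of 10% (v/v) acetic acid for an hour. She then reads the liquid at 570 nm against that acid, repeating for all coupons if color remains. Sterile coupons exposed to each medium and processed identically supply blanks. Whether calcium affects retention in this yeast is uncertain, and this extraction tests it.

**How should she interpret the two fractions?**

She compares the groups within each solvent and reports both results. Matching ethanol fractions with unequal acid fractions indicate unequal bound dye, though not necessarily unequal cell numbers. Adding the fractions requires converting them to masses with standards in each solvent. If ethanol recovered nearly everything, or equal proportions, her first comparison stands.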